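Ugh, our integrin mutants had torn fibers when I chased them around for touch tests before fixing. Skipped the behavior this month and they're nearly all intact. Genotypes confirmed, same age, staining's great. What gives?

The chasing was probably what tore the fibers. Integrins help anchor muscle to the matrix at the somite boundaries, and weakened attachments can hold during quiet life in a dish, then fail during hard escape swims. Your touch test was doubling as a stress test.

To check, split one clutch into chased and undisturbed groups, with about 20 mutants and 20 wild-type siblings in each. Anesthetize and fix them all identically, at the same delay you used before, and score blind. Tears mainly in chased mutants would settle it. Checking birefringence in the same fish before and after chasing can also show larger lesions appearing.

If that works, make the challenge part of the protocol. Match your old routine, or start with 20 tail touches about ten seconds apart, and record responses because mutants may tire sooner. An hour or more in 0.6 to 1% methylcellulose is an easier way to load many fish at once, though you'll need to tune the duration.

If chasing doesn't bring the tears back, ask whether the earlier fish were poked or pipetted more roughly, or went into fixative awake, since thrashing can tear fragile muscle. After that, repeat with the original parents, because genetic background can change severity.

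Keep the undisturbed group in future experiments. Muscle that forms normally but fails under load is a useful result in itself.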